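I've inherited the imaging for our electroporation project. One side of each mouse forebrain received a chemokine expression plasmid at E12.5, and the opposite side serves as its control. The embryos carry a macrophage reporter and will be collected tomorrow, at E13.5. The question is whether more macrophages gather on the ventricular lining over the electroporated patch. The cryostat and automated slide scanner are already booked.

A scanned count consists of whichever cells were there in life, less those that left during processing. These macrophages merely cling to an open surface, and mounting a cryosection doesn't secure them. They slip off and heap up on the glass. Pairing hemispheres won't reliably cancel that, since I can't assume equal losses. Staining naked slices in wells could even create a false hotspot by stripping some areas and sparing others.

So I'll rebook for the vibratome and confocal. I'll cast each brain in agarose with its ventricles closed and slice at around 500 µm. Then comes the part I mustn't skip: more agarose, dripped onto each slice with as little prior handling as possible. It sets under a coverslip, the coverslip comes off, and the CD206 and ZO-1 antibodies diffuse through the gel. I'll compare attached cells per area at matched, evenly stained interior depths.

The supporting evidence is slim, and my chemokine might change adhesion. I'll photograph reporter cells on both sides before and after staining to see whether they stay put.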